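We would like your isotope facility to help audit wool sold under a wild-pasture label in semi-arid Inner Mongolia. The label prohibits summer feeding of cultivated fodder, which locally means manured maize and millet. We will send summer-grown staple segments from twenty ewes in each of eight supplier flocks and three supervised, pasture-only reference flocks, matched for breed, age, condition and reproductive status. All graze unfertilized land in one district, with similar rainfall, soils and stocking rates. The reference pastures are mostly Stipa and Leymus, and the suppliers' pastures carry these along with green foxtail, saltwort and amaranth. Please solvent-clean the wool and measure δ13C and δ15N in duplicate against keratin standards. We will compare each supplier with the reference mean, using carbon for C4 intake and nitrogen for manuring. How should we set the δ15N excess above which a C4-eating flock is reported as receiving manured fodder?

Green foxtail, amaranth and the local saltworts are C4 plants, while Stipa and Leymus are C3. I would therefore expect a fully compliant supplier to look more C4 than your references, which puts the whole accusation on nitrogen. Your matching deals with much of what usually worries me there. Similar rainfall and soils make a regional aridity effect unlikely, and matched condition and reproductive status argue against fasting or lactation as explanations. Summer segments should also limit carryover from winter feed.

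What the matching leaves open is the nitrogen in those weeds. They tend to thrive on disturbed ground, around pens, wells and resting places, where dung and urine accumulate and ammonia loss leaves the soil enriched in nitrogen 15. Saltworts on dry or saline patches can be enriched as well. Unfertilized land can thus supply both high δ13C and high δ15N in the same mouthful, which is just the signature you would attribute to manured maize.

I wondered whether a sufficiently high cutoff would escape this, since heavier manuring generally raises crop δ15N. But that rise should level off as the crop comes to draw most of its nitrogen from manure, and weeds on an old bedding ground may already be at that level or beyond it. The wool then dilutes the crop signal according to its share of dietary protein. If fodder were six per mil above pasture and supplied a fifth of the protein, I would expect only about 1.2 per mil in the wool. Protein-rich amaranth could plausibly give more. Raising the cutoff could therefore clear real feeders while still accusing the weediest pastures. Twenty ewes and duplicate measurements will make each flock mean precise, but cannot tell me its cause.

I am confident that these references cannot support a defensible threshold, so I would not set one yet. I would first keep supervised, pasture-only ewes on each supplier's own land through a summer and use their wool as that supplier's baseline. Alongside it, I would analyze the weeds and the actual fodder to see whether the two separate at all. If they do, a flock beyond its own baseline's prediction interval, in the direction of the fodder, merits investigation. If they overlap, I would report that these isotopes cannot verify the label.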